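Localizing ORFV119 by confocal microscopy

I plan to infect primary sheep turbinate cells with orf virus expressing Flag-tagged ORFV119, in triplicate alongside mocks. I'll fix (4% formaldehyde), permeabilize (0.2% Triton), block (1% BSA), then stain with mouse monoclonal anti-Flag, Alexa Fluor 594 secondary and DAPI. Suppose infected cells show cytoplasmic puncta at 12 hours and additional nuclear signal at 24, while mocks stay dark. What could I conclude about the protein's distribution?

The red signal reports wherever the secondary antibody is retained, ideally on anti-Flag bound to tagged ORFV119. Dark mocks exclude background from uninfected cells, but they lack viral factories and virions, which might also retain antibody.

For that to explain the images, infection would have to create binding sites bright enough to give both cytoplasmic puncta and a later nuclear signal. A monoclonal anti-Flag is generally selective, and orf virus is not known for the antibody-binding Fc receptors that trouble herpesvirus staining. Without tagged protein, infected cells would most likely show only a faint haze. Parallel staining of untagged virus would confirm this, but wholesale cross-reaction is unlikely.

Cell rounding at 24 hours could also place cytoplasmic fluorescence over the nucleus, and DAPI stains viral factories as well as nuclei. Confocal sections through the middle of an intact nucleus should readily separate these possibilities, since the nucleus is several times thicker than an optical section.

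The reasonable conclusion is that tagged ORFV119 occupies cytoplasmic puncta at 12 hours and is also detectable in the nucleus by 24 hours. The images do not identify the puncta or distinguish regulated nuclear import from passive entry as this small protein accumulates.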